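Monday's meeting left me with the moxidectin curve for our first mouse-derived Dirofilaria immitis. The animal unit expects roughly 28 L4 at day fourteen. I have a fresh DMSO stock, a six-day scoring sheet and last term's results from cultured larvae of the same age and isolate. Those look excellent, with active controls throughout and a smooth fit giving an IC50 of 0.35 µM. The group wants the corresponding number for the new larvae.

I'm tempted to reuse last term's dilutions, but active controls only tell me those larvae were alive. Cultured L4 can move for weeks while growing poorly and failing to finish moulting. Probably because they are sturdier, mouse-reared L4 can need over a hundredfold more moxidectin. I should plan for tens of micromolar.

So I need to reach at least 100 µM, with most larvae near the top. I'll put four each in vehicle and 0.3, 3, 10, 30, 60 and 100 µM. First I'll look for precipitate in complete medium. Control DMSO will match the highest level, and I'll label concentrations nominal.

The expected shift is only loosely established, so cultured larvae go alongside, with length and moulting recorded for both groups.

On day six I'll fit percentage immotile against concentration C using bottom + (top − bottom) × C/(IC50 + C). If responses stay below 50%, I'll write "above the highest usable dose". If they cross without levelling off, I'll write "approximate". Neither outcome would itself mean resistance.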